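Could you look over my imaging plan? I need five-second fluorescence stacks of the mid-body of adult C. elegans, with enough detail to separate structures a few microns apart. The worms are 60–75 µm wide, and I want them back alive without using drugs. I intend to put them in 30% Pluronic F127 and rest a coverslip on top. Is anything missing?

You need firm compression, because adults stay put only with friction against the glass. Expect around 120 µm of travel per stack in gel alone, and around 25 µm with 40 µm spacers.

Stir 30 µm polystyrene beads into the cold gel and, before it sets, press the coverslip down to one bead layer. Flattened to half their width or slightly less, adults shift just 1–2 µm and recover well from ten-minute sessions. Labs report mixed success, so confirm this with a brief time-lapse of your own.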